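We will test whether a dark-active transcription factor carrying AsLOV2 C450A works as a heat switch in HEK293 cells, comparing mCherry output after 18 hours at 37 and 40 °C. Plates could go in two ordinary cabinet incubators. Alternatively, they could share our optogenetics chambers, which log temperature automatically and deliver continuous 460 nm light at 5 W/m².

The second option assumes that one substitution has abolished a function. Such edits can leave another route to the same outcome. A protein mutated at a protease's cutting site, for example, can still be cut, probably because the enzyme uses a site one residue away.

Here the usual photochemistry is blocked, but the flavin remains, and its photoreduction probably offers another way to the lit conformation. That would lower the 37 °C output, shrink the temperature difference and make a good heat switch look useless.

C450A should be trusted only for brief handling light. In shaken E. coli, about 6 W/m² of blue light for 16 hours turns these hybrids off. That isn't established for mammalian cells, but it is reason to choose the cabinets and keep them dark. Before using the chambers, compare lit and covered wells for the full 18 hours at a measured 37 °C, including the insert-free factor. A drop confined to the hybrid would rule out illuminated incubation.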